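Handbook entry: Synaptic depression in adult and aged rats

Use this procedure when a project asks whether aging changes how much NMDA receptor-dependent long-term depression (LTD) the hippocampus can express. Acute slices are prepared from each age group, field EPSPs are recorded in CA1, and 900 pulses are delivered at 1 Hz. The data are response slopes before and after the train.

1. Write down the dissection time. LTD takes hours to develop after cutting, especially in aged slices, so giving both ages the same short rest can produce a deficit that later vanishes.
2. Keep slices at 28–30°C in carbogenated recording solution for at least five hours. Use 2.5 mM calcium and 1.5 mM magnesium, because equal concentrations delay and weaken LTD.
3. Submerge the slice at 25–28°C, let it settle for 10 minutes, and collect at least 10 minutes of baseline. Steady responses alone do not show readiness for LTD.
4. **Begin the train 5–7 hours after dissection.** Balance start times between ages, since the group recorded later gains an advantage. Budget about two slices per rig.
5. Express LTD as 100 × (1 − slope at 30–40 minutes / baseline slope).
6. Pilot a range of start times and check that both ages have leveled off in your window. These timings come from one laboratory's male rats and may shift with your conditions.
7. For general claims about aging, also report 3–5 hours separately, because nobody knows which window better represents the living brain.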